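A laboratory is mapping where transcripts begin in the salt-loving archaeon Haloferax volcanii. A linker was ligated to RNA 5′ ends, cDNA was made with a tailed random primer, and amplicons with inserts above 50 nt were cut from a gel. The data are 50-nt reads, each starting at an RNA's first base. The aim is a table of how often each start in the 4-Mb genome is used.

A table made by aligning these reads directly could undercount every locus that yields short products.

To see why, consider an insert of length L. If L is below 50, the last 50 − L bases read are adapter, and more than a few defeat end-to-end alignment. The gel does not exclude this, because short inserts can survive the cut and make up as much as half a library. Their first L bases still locate the RNA's start.

It follows that you should measure the adapter fraction, trim only 3′ ends, record L, and align all reads. Shorten failures from the right, base by base, until they match exactly.

Chance sets the stopping point. Two strands of G bases offer about 2G/4^k accidental matches to k bases, here 0.5 at 12 nt and 0.03 at 14 nt. Stop around 14–16 nt, checking with shuffled reads.

Count first bases by strand, assigning 1/n to each of n equal placements. Since different loci can yield different lengths, tabulate full-length reads, adapter-confirmed short inserts and other rescued prefixes separately.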